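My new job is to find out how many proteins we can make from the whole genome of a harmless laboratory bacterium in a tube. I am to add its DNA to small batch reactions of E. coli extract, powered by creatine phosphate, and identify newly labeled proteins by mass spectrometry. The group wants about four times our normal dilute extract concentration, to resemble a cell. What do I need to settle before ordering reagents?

Nucleoside triphosphates (NTPs) come first. With a GFP reporter, concentrating extract this much at standard NTPs loses most of the yield, and doubling them roughly triples it. Faster nucleotide consumption is the leading explanation, ahead of extra NTPs tying up surplus magnesium. I expect a genome to suffer too, which would hide weakly expressed proteins, but I need to check. I'll compare one, two and three times standard NTPs at both extract concentrations, since extra inhibits dilute reactions, then use each concentration's best level for mass spectrometry.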